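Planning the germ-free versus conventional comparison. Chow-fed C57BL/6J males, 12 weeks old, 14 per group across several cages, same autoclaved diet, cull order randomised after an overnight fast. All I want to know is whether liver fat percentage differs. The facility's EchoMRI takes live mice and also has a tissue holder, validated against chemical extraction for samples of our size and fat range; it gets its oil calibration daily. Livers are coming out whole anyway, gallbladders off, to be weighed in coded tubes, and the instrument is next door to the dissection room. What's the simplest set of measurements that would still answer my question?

The quantity I need is fat mass divided by liver mass, so I should check whether anything about these animals makes that ratio misleading. A germ-free mouse carries a greatly enlarged, fluid-filled caecum, which inflates body weight and distorts anything expressed against it. That would matter for whole-body fat percentage or liver-to-body ratio, but it never enters a measurement on the excised liver. A live scan couldn't isolate liver fat anyway.

The instrument infers fat from proton relaxation, so what it reports is mostly mobile storage lipid, and the calibration oil is only a stand-in for that. Lean chow-fed livers weighing about a gram could have been uncomfortably near its lower limit. However, the holder has been validated against extraction at this size and fat range, and a triglyceride assay would just repeat that work. Germ-free mice can have larger gallbladders with different bile, but those are coming off.

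The denominator includes glycogen and its associated water, which could differ with microbial status. The overnight fast should leave little glycogen in either group. Fasting also moves fatty acids into the liver, so my result describes fasted mice, and randomising the cull keeps fast duration from tracking group. Whatever autoclaving does to the chow, both groups eat it. With the instrument next door, the livers can go through in the same rhythm, without storage or much chance to dry.

Cagemates share an environment and, in the conventional group, microbes, so they aren't fully independent. Having several cages per group lets me account for that in the ordinary analysis without measuring anything else.

I'm confident that two measurements per mouse are enough. I'll weigh each fresh liver in its tared, coded tube, scan it in the tissue holder, and compare fat as a percentage of wet weight between groups, with cage as a random effect.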